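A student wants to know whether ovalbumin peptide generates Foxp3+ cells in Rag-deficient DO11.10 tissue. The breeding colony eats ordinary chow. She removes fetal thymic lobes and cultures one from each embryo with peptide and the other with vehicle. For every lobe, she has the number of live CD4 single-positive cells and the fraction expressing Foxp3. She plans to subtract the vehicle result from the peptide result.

Begin with the possible sources of a Foxp3+ cell. The observed number is T = B + I, where B is the background and I is the net gain caused by peptide.

B can be large in the intestine of this strain, probably because food or microbial antigens cross-react with the receptor. Without any ovalbumin, the gut Foxp3+ percentage can surpass wild type while the spleen has few Tregs and the thymus essentially none. Those cells vary with diet and resemble thymic Tregs by Helios, Neuropilin-1 and demethylation. Reports are mixed, so gut work requires checking each tissue and diet locally.

Here, however, the cells develop in isolated fetal thymus. They have never passed through an intestine, and the vehicle lobes contain no selecting agonist. B should therefore be essentially zero, as her existing controls can confirm.

The planned subtraction is right. For each lobe, calculate T = N × f, where N is the CD4 single-positive count and f is the Foxp3+ fraction. Then calculate I = T(peptide) − T(vehicle) for each embryo and average across embryos.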